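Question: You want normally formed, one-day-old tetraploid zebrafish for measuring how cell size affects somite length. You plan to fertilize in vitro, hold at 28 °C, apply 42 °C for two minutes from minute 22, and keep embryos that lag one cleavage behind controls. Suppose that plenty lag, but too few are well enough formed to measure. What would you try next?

Model answer: The selection shows that the treatment acted, but says little about how well it was borne. These are separate outcomes, and in a rapidly developing system the second can change within minutes while the first remains satisfactory.

Here the lag reports doubling, while the heat arrives as mitosis begins, a poorly tolerated stage. Pushing for more stalls could simply supply more malformed embryos, and the project might be dropped needlessly.

I would keep the dose and start at 18 minutes. For unknown reasons, tolerance is highest in the roughly two-minute gap after pronuclear fusion and before prophase. The other customary start, 13 minutes, misses it too. Because local timing varies, I would also shock siblings every two minutes from 12 to 24, across several clutches, retain both one-cell and two-cell stalls, and compare normal one-day embryos per embryo treated.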